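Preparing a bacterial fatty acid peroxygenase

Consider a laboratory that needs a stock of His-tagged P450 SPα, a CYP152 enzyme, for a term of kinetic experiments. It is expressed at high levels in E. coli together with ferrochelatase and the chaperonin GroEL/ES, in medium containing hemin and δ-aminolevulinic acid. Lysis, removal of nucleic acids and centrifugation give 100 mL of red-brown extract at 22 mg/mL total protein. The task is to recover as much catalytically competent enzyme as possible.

The color shows that heme is present, but says little about the fraction of enzyme that contains it. Cells can make a CYP152 faster than they load it, leaving roughly 45-60% as apoprotein even with these aids. Immediate affinity purification carries that deficit into the final stock.

Much of the soluble apoprotein remains able to bind its cofactor, so the remedy is a 16-hour incubation of the extract with hemin before chromatography. The amount is calculated as follows.

Hemin (mg) = 0.02 × total protein (mg/mL) × volume (mL)

This extract requires 44 mg. After incubation, centrifuge it, purify the supernatant on Ni-NTA, and desalt. Unbound hemin is removed along the way. Occupancy typically approaches three quarters, and holoenzyme recovery rises by about half, which justifies the additional day. One incubation suffices.

Verify loading by dividing moles of heme by moles of enzyme, and confirm substrate binding and turnover, since heme assays also detect hemin stuck outside the active site. Experience with the procedure is limited, so include an untreated control for any new enzyme and try other P450 families on a small scale. An enzyme that is already well loaded has little to gain.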